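Imaging a mutant lamin is meant to reveal whether it joins the meshwork lining the nucleus. Many lamins, however, also carry a lipid anchor, which can hold them at the nuclear rim even when they assemble badly.

Protein yield is similarly used to judge whether engineered bacteria have inserted phosphoserine at a stop codon. In strains lacking the termination factor, ordinary amino acids can fill the gap, so yield stays high. In both cases, a second process produces the sign of success.

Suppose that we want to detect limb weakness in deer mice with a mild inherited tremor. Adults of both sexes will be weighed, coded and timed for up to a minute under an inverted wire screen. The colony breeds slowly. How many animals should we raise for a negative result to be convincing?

Before calculating, ask whether staying aloft also has a second source. Impaired laboratory mice can match controls on a grid, probably because stillness, hooked hind paws and a wrapped tail secure them as the anchor secures the lamin. If deer mice do likewise, no sample size will make equal times exclude serious weakness.

Begin therefore with a filmed pilot that scores those behaviours. Add three 60-second trials on a rod too thin to walk on, starting at 3 mm, where animals must lift their hindquarters and travel. Count reaching an end post as success, and check that most controls manage. If affected animals cling differently, or most animals outlast the screen test, calculate numbers from the rod results.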